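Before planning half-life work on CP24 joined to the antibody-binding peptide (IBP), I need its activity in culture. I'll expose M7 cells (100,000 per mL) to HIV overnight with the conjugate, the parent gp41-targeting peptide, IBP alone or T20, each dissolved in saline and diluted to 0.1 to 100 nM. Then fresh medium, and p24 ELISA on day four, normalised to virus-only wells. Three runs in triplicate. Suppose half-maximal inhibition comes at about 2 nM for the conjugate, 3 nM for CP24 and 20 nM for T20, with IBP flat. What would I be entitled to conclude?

A fall in p24 can reflect either blocked infection or fewer healthy producer cells, so peptide toxicity deserves consideration. To explain these curves, it would have to disable about half the culture at 2 to 20 nM. Peptides of this class generally harm cells only at micromolar concentrations, if at all, whereas nanomolar activity is expected from binding gp41. Flat IBP also argues against harm from the added sequence, although it does not directly test the conjugate. Toxicity is an unlikely explanation.

The other materials offer little competing effect. Saline is harmless after dilution. Plastic can adsorb dilute peptide, but serum in the medium limits this, and losses would understate potency. IBP could bind antibody in that serum, but ordinary fetal bovine serum contains little IgG, and the conjugate's retained activity shows no sign of sequestration. It does mean that the assay says little about activity when bound to abundant human IgG.

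The medium change removes both free peptide and most input virus, so infections that escaped overnight can spread until day four. That may shift the absolute values, but all arms share the schedule. Residual inoculum adds a common p24 floor, and the peptides have no evident reason to interfere with an ELISA for capsid protein, particularly after their removal. Virus-only wells are therefore a suitable reference.

The supported conclusion is that the conjugate inhibits this HIV strain at low nanomolar concentrations, that attaching IBP has preserved CP24's activity, and that IBP alone is inactive up to 100 nM. The conjugate is roughly ten times as potent as T20 in this assay, while 2 versus 3 nM should be described as comparable potency. That is a sound basis for proceeding to the half-life work.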